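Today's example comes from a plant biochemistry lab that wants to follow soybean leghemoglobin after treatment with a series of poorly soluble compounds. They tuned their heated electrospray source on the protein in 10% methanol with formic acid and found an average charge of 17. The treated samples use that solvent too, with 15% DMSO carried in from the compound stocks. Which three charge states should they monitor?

You might keep 16+ to 18+, or aim higher because DMSO concentrates in evaporating droplets. But low volatility doesn't guarantee supercharging. At roughly 5–15%, DMSO can lower charge even when acid has already unfolded the protein. Near 15%, allow for losing two or three charges, which suggests 14+ to 16+ here. Results differ between labs, so check before committing. Spray a control in the actual 15% DMSO solvent with your final source settings, record the whole envelope, and keep the three neighbouring states with the greatest summed intensity.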